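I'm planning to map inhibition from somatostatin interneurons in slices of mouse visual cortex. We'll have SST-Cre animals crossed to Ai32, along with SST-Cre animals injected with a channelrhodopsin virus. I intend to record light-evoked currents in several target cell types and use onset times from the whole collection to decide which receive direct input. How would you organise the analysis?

Keep the two sets of latencies apart, and judge each target against a known direct connection recorded with the same route and conditions. For striatal dopamine axons, Ai32 gives later inhibitory currents than a virus does. That is not established for your interneurons, but a similar offset could make a direct target look indirect.

To check, record the direct input to nearby pyramidal cells in several mice per route, using identical strong flashes. Time the onset in single sweeps, calculate each cell's mean and standard deviation, and look for drift over the recording. Compare latency and jitter separately, because a steady delay can hide behind low jitter. If responses scatter or fail, first vary the light power to look for marginal stimulation.

This comparison tells you whether the routes differ, without telling you why. Likewise, a target that matches its reference with low jitter is probably direct, though timing cannot prove it.

Decide beforehand what latency difference would change a classification. Pool only if the confidence interval excludes a difference that large, and otherwise analyse each route separately.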